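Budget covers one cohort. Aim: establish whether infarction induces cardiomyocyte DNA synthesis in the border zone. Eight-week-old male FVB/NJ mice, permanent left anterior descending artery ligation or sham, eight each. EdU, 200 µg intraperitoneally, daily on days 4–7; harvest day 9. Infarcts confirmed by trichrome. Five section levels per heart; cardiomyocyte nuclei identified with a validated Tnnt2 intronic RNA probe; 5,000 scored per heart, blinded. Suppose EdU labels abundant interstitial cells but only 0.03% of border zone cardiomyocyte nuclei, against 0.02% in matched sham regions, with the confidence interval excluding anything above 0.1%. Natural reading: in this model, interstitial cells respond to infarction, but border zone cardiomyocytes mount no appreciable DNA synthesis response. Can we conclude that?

For that reading to hold, EdU must reach the tissue, cardiomyocyte nuclei must be correctly identified and counted in sufficient numbers, and the label must be present when they would synthesize DNA.

Delivery is a fair worry beside a permanently ligated artery, but abundant interstitial labeling in the same region would show that the dose and detection work. Trichrome confirms the injury, and the validated intronic probe marks the nucleus itself, which guards against confusing cardiomyocytes with their neighbors. Across 40,000 nuclei per group, your percentages would amount to only about twelve positives against eight. That says little about fold change, but your confidence interval does exclude a large labeled fraction.

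That leaves timing. Injected EdU is available for roughly an hour or two, so each dose marks cells in S phase around that moment. If S phase lasts eight to twelve hours, daily injections catch perhaps a third to a half of the cells replicating during days 4–7. This loosens your upper limit to around 0.2–0.3%, but would not conceal a large response on those days.

The days outside that window are a bigger problem. Harvesting on day 9 does not extend labeling, so synthesis before day 4 or after day 7 is essentially invisible. Could the interstitial cells vouch for the window? They cannot, because fibroblasts, endothelial cells and leukocytes follow the early schedule of wound repair. Adult cardiomyocytes are deeply withdrawn from the cycle, and their DNA synthesis, including polyploidization, could follow the wall stress and hypertrophy that build into the second week and beyond. Nothing in your design establishes when that would happen. A response starting on day 8 would give exactly the numbers you describe, as would no response at all.

So you could conclude only that little cardiomyocyte DNA synthesis occurred during days 4–7, which falls short of your aim. With one cohort, change the labeling before you start. Deliver EdU continuously by osmotic minipump in both groups from surgery through four weeks, then harvest and score as planned. Replace the pumps with freshly loaded ones midway, so that declining delivery or degraded label is less likely to hide a late response. A negative result would then cover the first month after infarction.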